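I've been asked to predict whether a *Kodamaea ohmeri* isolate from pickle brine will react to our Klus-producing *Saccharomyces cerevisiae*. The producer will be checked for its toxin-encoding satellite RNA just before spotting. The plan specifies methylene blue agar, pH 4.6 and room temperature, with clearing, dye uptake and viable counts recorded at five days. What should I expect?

The usual fear is a producer that has lost its satellite, but the RNA check covers that. What bothers me is that I can imagine a single reason for every readout to stay blank. Measurements that need the same event can't vouch for one another when it doesn't occur. I remember that two antibodies can both miss a repeat protein in mouse tissue sections, possibly because its shape conceals it, while denatured extracts show that it's there.

My equivalent of that accessible target is a dead or stalled cell. All three scores require one. I therefore expect that we could get a tidy set of negatives and wrongly write "no reaction".

I know that one strain of this species gives those negatives and later grows a raised white halo, enriched in elongated cells, with no significant loss of overall viability. For the brine isolate that's only a suspicion, so I'll test it. I'll keep the plates and look every two days for two weeks, which is a guess at the timing. I'll add a spot of toxin-cured producer, since nutrient shortage can also cause elongation. With a fixed shape criterion, I'll count cells from beside both spots and from distant lawn. If the toxin is acting this way, the excess of long cells should be confined to the uncured producer's surroundings.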